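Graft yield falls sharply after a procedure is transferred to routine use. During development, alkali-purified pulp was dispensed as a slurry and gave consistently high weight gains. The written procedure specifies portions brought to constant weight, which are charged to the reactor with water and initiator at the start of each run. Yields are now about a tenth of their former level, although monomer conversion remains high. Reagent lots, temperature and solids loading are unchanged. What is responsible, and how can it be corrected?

The likeliest cause is drying the pulp to constant weight and giving it no time to reswell. Drying collapses the pores of alkali-swollen fibres. They reopen slowly in water, and hydrogen bonding keeps some closed (hornification). Initiator and monomer reach much less cellulose, so the monomer still polymerizes, but mostly as free homopolymer.

Rewrite the procedure to use never-dried slurry or pressed wet cake. Determine solids on a separate sample dried at 105 °C, discard that sample, and dispense the wet equivalent of the required dry mass, subtracting its water from the charge. Keep the stock refrigerated and mix it before sampling.

If you prefer dry portions, dry at 60 to 70 °C and stir each in its reaction water for 24 hours at room temperature before adding initiator. This may restore most of the yield, and also disperses dry clumps. Recovery depends on the pulp and grafting chemistry, so graft three portions from one lot, extracting homopolymer identically:

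- Never-dried pulp should restore the original yield. If it does not, look for other transfer changes, particularly addition order, then purging.
- Dried pulp charged as written should reproduce the failure.
- Dried pulp soaked for 24 hours and disintegrated will recover substantially if swelling or wetting is the problem, but stay low if it is badly hornified.

To salvage dried stock that water alone does not restore, try swelling it in about 8 to 10% sodium hydroxide for an hour at room temperature, then wash to neutral and use it wet. Recovery may be partial, and strong alkali can alter the crystal form, so verify the yield before routine use.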